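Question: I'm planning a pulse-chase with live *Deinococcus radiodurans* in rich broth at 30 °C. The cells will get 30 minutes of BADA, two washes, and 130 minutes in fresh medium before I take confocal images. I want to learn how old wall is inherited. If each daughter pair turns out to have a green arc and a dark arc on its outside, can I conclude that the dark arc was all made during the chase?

Best answer: You would be dating material by its lack of label, without having seen what the pulse covered. In any pulse-chase, unmarked means new only if everything old was marked. Whatever escaped at the start gets counted as later synthesis.

Here, old septum becomes outer surface when sisters separate. If it began dark, you would overestimate new wall and underestimate inheritance.

It does begin dark. In live *D. radiodurans*, half an hour of BADA labels the periphery but hardly touches the septa, growing though they are. Why is an open question. Your dark arc would comprise the former septum plus its subsequent expansion.

To separate the two, include 15 µM Nile Red during the last 15 minutes of labelling and image an aliquot straight after washing. In newly separated, symmetric pairs, measure one cell's green wall and red-only septum. One doubling later, measure both kinds of arc around daughter pairs at that same stage, leaving out the new septum. Use 40–50 per time point. So long as BADA remains in place, each region's growth is its final length minus its starting length.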